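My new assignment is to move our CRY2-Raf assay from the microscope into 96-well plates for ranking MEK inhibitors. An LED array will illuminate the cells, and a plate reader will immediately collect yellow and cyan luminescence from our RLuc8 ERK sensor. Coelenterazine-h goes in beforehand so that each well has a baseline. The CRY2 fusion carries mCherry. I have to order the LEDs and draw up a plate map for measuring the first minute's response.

I should order 490 nm LEDs and program one 100 ms pulse per well. LEDs have broad spectra, so I also need a bandpass filter that removes any tail near 440 nm.

An array matched to CRY2's peak would be the natural purchase, but that light can temporarily suppress RLuc8 with coelenterazine-h. Cyan falls disproportionately, and yellow/cyan can stay inflated for as long as two minutes. A plate reader will register that just as a camera does. A fully inhibited well could appear to retain ERK activity, and wells read later would have had longer to recover.

I'll begin with about 55 µW/cm² at the cells, which gives 5.5 µJ/cm² in 0.1 seconds. By imaging mCherry after test pulses, I can pick the weakest dose that dependably recruits it to the membrane.

The map needs illuminated wells with sensor and substrate but no CRY2. I'll examine both raw channels there and insist on an unchanged ratio, because 490 nm is a practical choice that I haven't yet verified on this hardware.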